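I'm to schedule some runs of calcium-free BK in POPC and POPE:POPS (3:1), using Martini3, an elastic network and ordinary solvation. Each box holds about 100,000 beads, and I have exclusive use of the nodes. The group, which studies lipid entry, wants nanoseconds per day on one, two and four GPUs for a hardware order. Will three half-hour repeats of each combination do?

Competing jobs are the familiar threat to timings, but nobody else will be on these nodes. What catches my eye is a stiffened model of something that normally changes shape, since that can leave a simulation in the wrong state. This pore usually dewets atomistically but can stay wet in Martini3, possibly owing to the network. That lowers lipid entry and can produce a membrane difference that a dry pore doesn't show.

It may well happen in my runs. To mislead me, though, it would have to change the quantity I'm reporting. Speed depends on things like particle count, cutoffs and time step, and a few dozen beads in one cavity are negligible among 100,000. No occupancy figure will come out of this job.

I'll use the boxes as built and book eighteen half-hour runs, resetting the timers after warm-up and reporting the mean and spread for each combination.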